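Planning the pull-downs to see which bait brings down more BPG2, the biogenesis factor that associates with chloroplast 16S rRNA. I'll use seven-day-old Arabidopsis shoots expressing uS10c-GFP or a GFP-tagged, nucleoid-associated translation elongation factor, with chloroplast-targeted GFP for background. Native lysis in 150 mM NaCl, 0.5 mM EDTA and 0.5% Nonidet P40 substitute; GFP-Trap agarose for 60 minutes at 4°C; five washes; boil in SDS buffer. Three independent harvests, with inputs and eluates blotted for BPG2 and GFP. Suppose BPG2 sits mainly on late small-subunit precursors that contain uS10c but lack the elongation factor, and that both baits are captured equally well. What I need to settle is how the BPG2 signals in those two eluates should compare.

The buffer has 0.5 mM EDTA and no added magnesium, which stands out because ribosomes are normally handled in roughly 5–20 mM magnesium. Under these conditions I should expect 70S ribosomes to separate into subunits and the rRNA to loosen. The question is whether the precursors would fall apart so thoroughly that uS10c and BPG2 no longer travel together.

Separating the subunits costs me nothing, since the particle I want is a small-subunit precursor and needs no 50S partner. Loosening it could cost some BPG2, particularly during the washes. However, magnesium depletion tends to unfold subunits while leaving most proteins on the RNA, and wholesale stripping generally takes much higher salt or denaturants. Here the salt is only 150 mM, the detergent is mild, and binding takes an hour in the cold. The shoots also bring their own magnesium, which will offset some of this small amount of EDTA in the lysate. I only need enough BPG2 to stay attached for a blot, and the particles don't have to be functional.

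The direction of any effect matters too. Partial disassembly would lower recovery with uS10c, but it would not put BPG2 onto the elongation factor. If anything, low magnesium should weaken that factor's contacts with ribosomes. Sharing the nucleoid could give it a little indirect recovery, but uS10c is part of the very particles that carry most of the BPG2.

With equal bait capture, I therefore expect a clearly stronger BPG2 band in the uS10c-GFP eluate. The elongation factor eluate should have a weak band or none, at or somewhat above the chloroplast GFP background. I'll keep the buffer as planned, confirm similar BPG2 in the inputs, and compare background-subtracted BPG2 per unit of captured GFP bait across the three harvests.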